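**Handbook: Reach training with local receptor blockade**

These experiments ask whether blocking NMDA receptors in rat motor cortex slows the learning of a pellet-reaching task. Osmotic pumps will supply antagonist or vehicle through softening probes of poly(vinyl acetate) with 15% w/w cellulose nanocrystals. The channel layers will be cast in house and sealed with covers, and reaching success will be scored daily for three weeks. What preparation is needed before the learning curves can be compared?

Normal learning in a treated rat says little about the receptor unless the antagonist arrived. Steps 1 and 3 do the most to secure delivery.

1. **Specify channels 50 µm wide.** A pressed 100 µm channel can pass inspection and still collapse in rat cortex. With 50 µm channels, average pump discharge matches the expected volume across six weeks. End each channel in two angled side outlets, because debris builds up more at a single tip outlet.
2. **Form the channels by casting.** Pour the composite in DMF onto PDMS and vacuum-dry for seven days at 60 °C. The channel has to be cast in, since the next step cannot emboss a usable one into flat film.
3. **Press before peeling.** Place the mold and its film between PTFE sheets and press at 90 °C for 60 minutes. Merely cast channels look attractively deep, but at 100 µm wide they shed half to three quarters of that depth during soaking and bonding. Pressed ones stay in shape. The optimum load has yet to be worked out, so first try the lightest that yields intact bonded channels.
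4. **Close the probes.** Leave the demolded layer and a pressed cover in water at 20 °C overnight, then join them at 50 °C for 15 minutes to enclose the channel.
5. **Screen for leaks and blockages.** Immerse each probe and feed it air from a 3 mL syringe at 100 µL/h. Discard it if the plunger force reaches 1000 g, if no bubbles emerge, or if they emerge anywhere besides the outlets. Some 40% of pressed devices fail, so build about twice the number you need.
6. **Check any departure from this design.** If the geometry, material or target tissue changes, verify delivery in a few implants before training a full cohort.

Schedule surgery once you have enough pressed, screened 50 µm probes for both the antagonist and vehicle groups.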